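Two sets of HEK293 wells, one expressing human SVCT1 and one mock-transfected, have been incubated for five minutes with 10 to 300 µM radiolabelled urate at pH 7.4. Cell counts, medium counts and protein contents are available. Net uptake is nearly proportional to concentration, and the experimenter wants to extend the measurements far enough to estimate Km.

Most people would add more urate, meet its solubility limit, and reject pH 10 because half becomes dianion. Yet five-minute SVCT1 uptake stays roughly unchanged there.

Transport follows v = Vmax × S/(Km + S), so tracer clearance, v/S, approximates Vmax/Km. Comparing mock-subtracted clearances at 10 µM therefore tests whether efficiency survives, which matters because the evidence is sparse. If the pH 10 to pH 7.4 ratio is near one and cells remain intact, fit an alkaline series reaching 1.5 mM. Equal quotients do not guarantee equal constants, so report pH 10 values.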